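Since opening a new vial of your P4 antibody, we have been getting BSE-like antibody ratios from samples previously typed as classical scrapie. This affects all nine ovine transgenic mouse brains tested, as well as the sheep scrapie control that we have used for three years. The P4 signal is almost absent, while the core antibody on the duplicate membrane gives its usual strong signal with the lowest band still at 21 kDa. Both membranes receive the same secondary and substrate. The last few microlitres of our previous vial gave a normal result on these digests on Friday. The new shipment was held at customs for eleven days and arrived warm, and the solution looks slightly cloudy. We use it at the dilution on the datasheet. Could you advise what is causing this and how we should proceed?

The new vial has most likely lost activity during the warm delay, and the cloudiness suggests aggregation or microbial growth. Please stop using it, as it needs replacing.

Your results do not suggest BSE. The core antibody still shows 21 kDa, your established control has changed along with the samples, and the previous vial worked on the same digests. Treat all ratios obtained with this vial as invalid, and correct any already reported.

A less likely cause is a concentration difference between lots, so compare the two labels. If you want to confirm the fault, run strips of scrapie control with the new vial at the datasheet dilution and at five times that concentration, after spinning it for five minutes at about 10,000 g. Include a core antibody strip from the same membrane to rule out poor transfer. Even if some signal returns, do not use this vial for typing.

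Please send us the lot and order numbers, a photograph of the vial and both sets of blots, and we will take up a replacement, preferably shipped cold with customs papers prepared in advance. Keep your digests frozen in aliquots, and check the replacement against scrapie and BSE controls first. If typing cannot wait, 12B2 recognises a similar N-terminal region and can substitute once validated with those controls.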